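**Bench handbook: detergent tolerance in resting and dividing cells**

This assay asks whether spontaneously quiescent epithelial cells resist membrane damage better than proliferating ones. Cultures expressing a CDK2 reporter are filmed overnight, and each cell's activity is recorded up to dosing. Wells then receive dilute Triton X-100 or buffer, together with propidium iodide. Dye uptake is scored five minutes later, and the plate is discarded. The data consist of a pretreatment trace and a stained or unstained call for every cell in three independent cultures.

Most people would first split the cells by CDK2 activity at dosing and compare the stained fractions. That is the right analysis here.

1. Check the interval between treatment and scoring. Starting labels mislead when stress lasting hours or days moves cycling cells into quiescence, where their improved survival hides the difference between groups. Five minutes leaves no time for that transition, so the labels still hold at readout.

2. Assign each cell to the quiescent or cycling group from its overnight trace. Use a cutoff calibrated on untreated cells, and fix it before viewing the dye channel so that outcomes cannot influence the calls.

3. Calculate each group's stained fraction in detergent and buffer wells. The buffer wells reveal damage from handling and imaging.

4. Report the difference between groups with a confidence interval across cultures, because cells sharing a well are not independent replicates. No third class or further tracking is needed.

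5. Limit the conclusion to immediate membrane damage. Similar fractions with a narrow interval mean that resting cells have little advantage in this assay.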